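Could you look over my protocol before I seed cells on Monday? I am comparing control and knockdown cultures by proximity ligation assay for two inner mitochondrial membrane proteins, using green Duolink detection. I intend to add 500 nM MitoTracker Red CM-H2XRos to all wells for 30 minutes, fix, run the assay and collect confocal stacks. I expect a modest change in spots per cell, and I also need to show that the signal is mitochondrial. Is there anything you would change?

Yes, I would take the MitoTracker out of every well you intend to count. Loading it as you describe can reduce the number of spots. Treating all wells alike does not guarantee a fair comparison, because dye uptake depends on membrane potential, which your knockdown could alter. An unequal loss could hide or imitate a modest effect.

Here is the plan I suggest.

1. On Monday, and for each independent repeat, plate both cultures onto two sets of coverslips.
2. Reserve one set for counting and give it no dye. Include undyed controls with a primary antibody omitted and, if available, cells lacking one target.
3. Give the other set your planned MitoTracker incubation while the cells are alive.
4. Fix both with 4% paraformaldehyde and permeabilize in 0.1% Triton X-100. Carry them side by side through blocking, overnight primary antibodies, PLUS and MINUS probes, ligation and amplification, then mount with DAPI.
5. Image the full depth of the undyed cells and make maximum projections. Use the negative controls to fix a single threshold, and report total spots divided by nuclei.
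6. Show localization with single optical sections from the dyed set, since projections can superimpose unrelated structures. You may see fewer spots, so do not pool these cells with the others.
7. Measure mitochondrial volume per cell in the dyed set. If the knockdown affects potential, measure mitochondrial area by immunofluorescence on extra coverslips instead. Where content differs, also divide mean undyed counts by mean content.

The supporting evidence is limited, and neither the size nor the mechanism of the loss is known. Should you need both readouts in one cell, first image stained and unstained coverslips identically for both cultures. Combine the readouts only if the fractional loss, 1 − stained/unstained, is similar in both and small relative to your effect. A TOMM20 antibody counterstain is another option, but it needs the same test.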